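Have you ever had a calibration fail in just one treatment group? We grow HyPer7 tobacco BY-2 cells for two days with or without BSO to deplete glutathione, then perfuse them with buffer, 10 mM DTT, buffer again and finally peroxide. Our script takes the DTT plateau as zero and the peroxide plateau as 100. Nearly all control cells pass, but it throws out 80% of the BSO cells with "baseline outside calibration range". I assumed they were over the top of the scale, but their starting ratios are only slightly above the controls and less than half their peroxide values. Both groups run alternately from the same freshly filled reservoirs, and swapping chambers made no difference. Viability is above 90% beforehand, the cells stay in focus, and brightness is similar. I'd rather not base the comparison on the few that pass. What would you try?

My bet is that the BSO cells fall below zero because their ratio rises during DTT. DTT can oxidize HyPer7 when redox balance is altered, probably through reductive stress. It can also generate peroxide in aerated buffer, which glutathione-depleted cells would handle less well. Plot a few rejected traces, then compare these on BSO cells:

- Perfuse fresh DTT with and without catalase, around 500 U/mL. If catalase prevents the rise, external peroxide is responsible. Wash it out thoroughly before the final step.
- Perfuse buffer alone for the same time. A rise here implicates light or flow, so reduce both.

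If the traces never rise, check the script's plateau window and noise tolerance.

You can probably rescue the existing runs by comparing background-subtracted starting ratios for all cells in both groups. If saturating peroxide plateaus match, you can apply the control endpoints to both, labeling the scale control-referenced. For an independent zero, try ascorbate peroxidase targeted to the sensor's compartment. Verify that it lowers the ratio in BSO cells, and omit DTT, since the combination can oxidize the sensor.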